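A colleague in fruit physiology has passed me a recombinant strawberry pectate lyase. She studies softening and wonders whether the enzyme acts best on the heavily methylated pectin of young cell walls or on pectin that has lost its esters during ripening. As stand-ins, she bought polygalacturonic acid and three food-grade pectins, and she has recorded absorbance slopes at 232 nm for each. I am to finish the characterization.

Food-grade pectins are sold for how they gel, and I have no reason to assume their chains are equally long. Length can explain lyase rates better than methylation, so her slopes could turn a manufacturing difference into a story about ripening.

I will start by collecting around fifteen pectins, keeping her polygalacturonic acid and deliberately doubling up on methylation levels. Rhamnogalacturonan stays out because its backbone is different.

The essential job is sizing them. Size-exclusion runs against pullulan will give me apparent number-average molecular weight (Mn) and expose broad or low-mass peaks. I also need colorimetric galacturonic acid (GalA), plus methanol and acetate after saponification. Their molar percentages of GalA are my degrees of methylation (DM) and acetylation (DA).

Then I can collect initial rates at 232 nm, trying pH 8, 1 mM calcium and 0.5 mg/mL throughout. With every predictor expressed as z = (value − mean)/SD, my model is rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA. The square lets partly demethylated pectin come out best. Evidence for a size effect is correlational and comes from bacterial enzymes, so I must see how b3 compares with the methylation terms here.

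Could one bottle drive everything? I will refit with each removed and make sure DM and Mn are not tightly correlated. If I run short of products, DA goes first, especially below about 4%. With just a handful, I will simply compare like sizes, since more wells cannot replace more pectins.

Concentration could also cancel or overturn the answer, because Km often responds to methylation much more than Vmax does. I will titrate three similarly high-Mn pectins, near 0, 55 and 80% DM, from 0.01 to 2 mg/mL. Fitting v = Vmax·S/(Km + S) lets me compare Km and Vmax/Km, or only the initial slope if saturation is out of reach. Sagging rates at the top might mean calcium is thickening the solution.

She will get activity plotted against measured DM, with Mn and concentration marked. I will name a preference only if the size-adjusted result and kinetics agree, and remind her that neither reveals how the esters are arranged.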